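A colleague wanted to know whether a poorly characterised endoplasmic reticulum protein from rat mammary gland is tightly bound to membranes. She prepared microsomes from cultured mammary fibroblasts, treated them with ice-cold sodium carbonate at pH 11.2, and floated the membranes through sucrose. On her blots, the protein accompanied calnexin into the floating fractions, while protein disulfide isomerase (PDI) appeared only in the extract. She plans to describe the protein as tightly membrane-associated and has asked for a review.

Her reading is sound, and she can go ahead.

Carbonate becomes misleading in the casein-filled organelles of lactating mammary epithelium. There it leaves some luminal protein behind, and part of that residue floats with the membranes and looks bound. Such samples call for saponin in a pH 7.4 buffer that dissociates casein micelles with EDTA, NaCl, DTT and a little Tween 20.

Her microsomes, however, came from fibroblasts, which do not make casein. There are no casein aggregates to disperse, so she has no reason to change buffers. Her controls agree. The release of soluble PDI shows that the vesicles opened and emptied, and the position of calnexin shows that the membranes floated.

She should keep the usual carbonate protocol, repeat it on independent preparations, and show both markers beside her protein. She can report it as carbonate-resistant and membrane-associated. As with any such extraction, this does not establish whether the protein contacts lipid directly or is held firmly by another membrane protein.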